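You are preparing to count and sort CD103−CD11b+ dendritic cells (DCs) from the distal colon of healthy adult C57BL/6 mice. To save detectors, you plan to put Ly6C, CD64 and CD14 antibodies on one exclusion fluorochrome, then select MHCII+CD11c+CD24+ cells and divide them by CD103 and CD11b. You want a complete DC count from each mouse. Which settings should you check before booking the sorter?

Check the exclusion channel, because including CD14 discards real DCs. Simply omitting that antibody leaves in atypical macrophages, which lack CD64, F4/80 and CD88.

Move CD14 to its own detector and add CD26, with a CD26 isotype control. Exclude Ly6C+, CD64+ and CD88+ cells, draw your usual gate, then plot CD14 against CD26. Conventional DCs are CD14−CD26+, the additional DCs are CD14+CD26+, and the macrophages are CD14+CD26−. Count and collect all three separately in each mouse, and include only the two CD26+ populations in this gate's DC total.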